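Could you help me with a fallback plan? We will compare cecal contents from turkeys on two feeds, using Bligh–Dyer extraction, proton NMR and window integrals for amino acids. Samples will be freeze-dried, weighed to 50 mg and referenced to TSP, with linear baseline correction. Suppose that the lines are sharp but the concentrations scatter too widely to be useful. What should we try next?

Water content is the usual suspect, but weighing dried material removes it.

I'd look at your assumption that one simple correction fits every sample. When the surrounding material contributes to a reading, its fluctuations masquerade as changes in the target. Bacteria in wood hydrolysate, for instance, can fade the medium's colour, so optical density against a sterile blank understates their growth.

Your variable medium would be cecal residue, although here it would add area. Each bird's values would be inflated differently, burying a feed effect or fabricating one.

Fecal Bligh–Dyer extracts can carry such broad background at 1–5 ppm despite sharp lines and linear correction. I only suspect it in turkey ceca, so overlay that region and see whether the gaps between peaks sit at different heights. If so, switch all samples to ultrafiltered water extracts, using 3 kDa filters rinsed ten times and spun at 14,000 × g for 30 minutes at 4 °C. To salvage unfiltered spectra, tune a local-minimum subtraction against filtered aliquots from both feeds, then integrate again.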